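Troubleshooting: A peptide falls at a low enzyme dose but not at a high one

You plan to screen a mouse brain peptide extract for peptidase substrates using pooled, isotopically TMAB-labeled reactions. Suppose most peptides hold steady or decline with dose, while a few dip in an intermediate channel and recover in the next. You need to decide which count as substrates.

Look for Cys, Tyr or His in the sequences. Bench experience with carboxypeptidase D digests of tryptic libraries is that such peptides vary across TMAB channels independently of dose, which can mimic cleavage. Brain extracts may not be affected, so reshuffle tags between replicates to see whether the dips follow a tag. As a precaution, exclude every peptide with these residues, even unmodified or well-behaved ones. This is practicable, although not demonstrably better than no filtering. Score the others as 1 − (treated intensity / control intensity), and report those residue preferences as untested.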